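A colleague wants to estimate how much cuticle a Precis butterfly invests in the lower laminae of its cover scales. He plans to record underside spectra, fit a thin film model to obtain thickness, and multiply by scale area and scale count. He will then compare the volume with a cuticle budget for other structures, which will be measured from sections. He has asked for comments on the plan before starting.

The budget depends on spectra and sections giving the same thickness, and they may not. In Precis and Junonia cover scales, underside features can lie roughly 60 nm redder than sections predict, so fitted thickness exceeds sectioned thickness by about 20 nm. For laminae of 100–250 nm, that changes volume by roughly a tenth to a fifth. Results are mixed across labs, so he should check his own setup.

He should collect both measurements from several evenly colored patches of different hues. He should also measure a known reference film on both instruments and fix any error first. A workable sectioning routine is to tilt until the lamina's visible face changes from upper to lower, then make at least twelve measurements across at least three scales per patch. He can model a film in air at index 1.56, averaging over thickness and illumination angle, which spans 0–30° for a numerical aperture of 0.5.

If mean peak and trough positions differ only slightly and in both directions, no correction is needed. If they differ consistently, even within overlapping error bands, he should fit his own thickness offset. This is the first thing to try, and its accuracy is unproven, so he should keep it only if it improves agreement on patches omitted from the fit.

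Why the gap occurs is unsettled. Sublayers, curvature or ridge birefringence might alter the reflection. Alternatively, shrinkage or imaging error might make sections read thin, perhaps together with an underestimated index. Slight tilt is too small to account for it, and subtracting the metal coating makes it larger. His check cannot separate the remaining explanations.

That uncertainty leaves the procedure unchanged, but it limits the conclusion, since calibration cannot deliver a true volume. If the methods disagree, he should calculate the budget with both thicknesses and claim only what holds under both.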